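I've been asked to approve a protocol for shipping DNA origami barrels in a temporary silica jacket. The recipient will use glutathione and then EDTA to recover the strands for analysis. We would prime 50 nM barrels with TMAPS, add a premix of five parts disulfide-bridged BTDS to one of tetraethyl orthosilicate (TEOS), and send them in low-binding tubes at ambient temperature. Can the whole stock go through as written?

Recovery depends on the jacket having the character of its main ingredient, although another is polymerising alongside it. In such mixtures, order of arrival can matter more than quantity. Whatever sets first may seal the surface before the rest has much influence.

For us, that would probably be TEOS, which is smaller than BTDS and offers no bond for glutathione to break. The barrels could arrive in excellent condition with their strands locked inside. Origami crystals coated at this ratio can resist reduction, though the picture across labs is uneven and I'd have to check individual barrels. I won't commit the stock yet.

Even a minority of TEOS can turn a temporary coat into a lasting one, so I'm striking it from the protocol. BTDS alone builds slowly, which means more reagent and a later shipping date. Per nucleobase, I'll use six equivalents of TMAPS and 125 of undiluted BTDS, with four days of rotation.

First I'll rehearse the recipient's procedure on small aliquots of both recipes: three hours in fresh 10 mM glutathione, a wash, at least three hours in magnesium-free EDTA buffer, and a gel. The stock gets coated once reduced barrels come apart and matching unreduced ones stay folded.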